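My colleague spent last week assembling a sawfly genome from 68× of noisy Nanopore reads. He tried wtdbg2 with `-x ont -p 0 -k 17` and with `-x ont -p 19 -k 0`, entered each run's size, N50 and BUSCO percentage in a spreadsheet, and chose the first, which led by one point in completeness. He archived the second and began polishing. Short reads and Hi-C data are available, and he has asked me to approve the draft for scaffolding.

The runs were sensible, but the spreadsheet cannot support setting one aside. A one-point lead could mean that the second draft contains nothing new, or that each has many genes absent from the other. The latter is plausible because he switched from ordinary to homopolymer-compressed k-mers, which can change both what assembles and where contigs end. I would ask for the following before approving.

First, and most importantly, he should retrieve both unpolished drafts, give them identical BUSCO analyses and match the results gene by gene. The number complete only in the archived draft, over the number searched, roughly caps the completeness he stands to recover.

Second, he should align the two and note where an archived contig spans a break in the chosen draft. With no such spans and no extra genes, there is no reason to merge.

Third, if they do complement each other, he should run quickmerge with his chosen draft as query, an anchor cutoff (`-l`) close to the archived draft's N50, and `-ml 10000`. Some of the extra genes may stay behind.

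Fourth, he should tabulate the merge beside both inputs and an independent assembly, such as one from Flye. His partly polished copy does not belong in this table, because corrected bases would give it an unfair BUSCO advantage. Merging has only a slim record, and it earns its place here only by improving gene recovery and contiguity together, with credible total length and little added duplication. A higher N50 could simply reflect misjoins.

Fifth, he should restart polishing on the best candidate, for example with three Racon passes and then three short-read Pilon passes. His own depth histogram should then set the thresholds for purging haplotigs.

Finally, he should look for absent or duplicated content using short-read k-mers, and break any joins that the Hi-C map contradicts.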